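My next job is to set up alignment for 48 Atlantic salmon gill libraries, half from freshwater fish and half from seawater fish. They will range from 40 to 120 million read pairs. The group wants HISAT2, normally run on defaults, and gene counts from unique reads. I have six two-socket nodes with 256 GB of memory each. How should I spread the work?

Memory is what everyone asks about with a large genome, but 256 GB holds this index many times over.

The choice that needs thought is whether to carve up individual libraries. If a tool updates its own reference information while working, then what it says about one item depends on the other items in its batch. Choosing batches for speed would also be choosing results.

HISAT2 adds splice sites to its working list as it finds them, and separate processes don't share lists. With human reads, more processes means slightly more unique calls and noticeably fewer secondary alignments, probably because a missing junction hides a read's other possible home. I can't assume the size or even the direction for salmon, but with so many duplicated genes I suspect it matters. I could end up assigning ambiguous reads confidently to one gene copy and calling that cleaner mapping.

So I'll design around the risk that chunks disguise multimapped reads as unique. I'll run one multithreaded process per socket, twelve in all, and give each a whole library at a time. If turnaround forces me to split, every library will get the same small number of chunks. Before allowing that, I'll align a typical library whole and at the smallest and largest counts under consideration. I'll compare unique reads, secondary alignments and mismatch rates, and match unique reads by name and mate to count how many move.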